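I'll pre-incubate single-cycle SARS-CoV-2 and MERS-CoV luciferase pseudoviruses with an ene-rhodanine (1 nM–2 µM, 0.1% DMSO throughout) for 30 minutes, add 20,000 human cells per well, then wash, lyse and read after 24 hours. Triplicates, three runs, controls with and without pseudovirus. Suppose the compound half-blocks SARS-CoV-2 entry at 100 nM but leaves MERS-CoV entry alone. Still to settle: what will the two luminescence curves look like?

The obvious expectation is a falling sigmoid for SARS-CoV-2 and a flat line for MERS-CoV, after subtracting the no-virus background and setting each vehicle control to 100%. Assuming a Hill slope near one and complete inhibition at saturation, SARS-CoV-2 should read roughly 99% at 1 nM, 90% at 10 nM, 50% at 100 nM, 10% at 1 µM and 5% at 2 µM.

Cell damage could undo that, because fewer or sicker cells make less luciferase. It would have to be appreciable within 24 hours at 2 µM or below, a modest exposure, and 0.1% DMSO is well tolerated and present throughout. Nothing here suggests such toxicity. Both pseudoviruses also share the cells, compound exposure and reporter, so general damage would pull both curves down and reveal itself in the MERS-CoV wells. It would not produce a selective drop.

The straightforward expectation holds. SARS-CoV-2 luminescence should fall through half its control value at about 100 nM and approach background at the top dose, while MERS-CoV stays near 100% across the range.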